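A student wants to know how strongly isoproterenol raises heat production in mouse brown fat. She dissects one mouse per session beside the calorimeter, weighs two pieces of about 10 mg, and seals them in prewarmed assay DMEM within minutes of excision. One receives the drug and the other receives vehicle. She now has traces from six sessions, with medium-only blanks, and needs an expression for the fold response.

Most people would first divide stimulated heat per gram by basal heat per gram. Following the signal from its source shows that this is right here.

Each vial reports power P, which is background P₀ plus tissue mass m times output per gram q. Therefore q = (P − P₀)/m.

Let fresh tissue have basal output B and stimulated output S. If handling preserves fractions b and s of these, the measured response is F = (s/b) × (S/B).

Trouble arises when b and s differ. After hours on ice, brown fat can lose about half its basal output despite rewarming, while stimulated output survives. Then b falls, s stays near one, and F is inflated. This is why explants that must wait belong in DMEM at 37 °C.

Her pieces entered warm medium and were sealed within minutes. They are fresh tissue, so both fractions equal one and F = S/B.

She should exclude about 45 minutes of equilibration, average q over a common window before the cumulative curves flatten, and calculate F for each mouse. She can then report the average response with its confidence interval.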